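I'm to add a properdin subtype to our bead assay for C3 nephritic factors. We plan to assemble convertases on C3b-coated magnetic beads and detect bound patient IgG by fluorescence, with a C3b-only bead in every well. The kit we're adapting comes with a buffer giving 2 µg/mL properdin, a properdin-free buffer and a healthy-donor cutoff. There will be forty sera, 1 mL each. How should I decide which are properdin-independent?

Antibodies against C3b itself are the obvious worry, but the C3b-only bead lets me subtract those.

What bothers me more is how easy it would be to use both buffers and call anything positive in both independent. That asks a threshold, at one modest dose of a modifier, whether the modifier matters. A strong signal can lose half its height and still clear the line, and the binding that survives may accomplish nothing at the dose found in the body.

Here the modifier is properdin, and the kit supplies less than circulates. On ELISA plates, most antibodies that stabilize the convertase in serum only when properdin is blocked remain positive at 2 µg/mL. I can only suspect that beads behave likewise, but if so I would file inhibited antibodies as independent. Looking for a drop wouldn't rescue me, since independent antibodies lose some binding too.

So staying positive won't earn that label. I'll mix each serum equally with normal serum and run convertase time courses on rabbit erythrocytes under C5 blockade, with and without Salp20 at 6.25 µg/mL of undiluted serum. Stabilization in both conditions means independent, and stabilization only under properdin blockade means inhibited. For support, I'll titrate properdin on the beads at zero, 0.5–4 µg/mL and higher, normalize to zero and fit IC50 values. Inhibited samples should give lower values, which I'll check against functionally typed sera before trusting the beads.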